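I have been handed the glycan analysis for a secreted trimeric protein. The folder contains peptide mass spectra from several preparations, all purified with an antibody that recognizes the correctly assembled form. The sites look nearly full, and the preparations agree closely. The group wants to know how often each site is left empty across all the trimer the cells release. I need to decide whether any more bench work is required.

The usual approach would be to trust every site well away from the epitope, but that overlooks how the antibody chooses which molecules I see. Its preferred subset could be better glycosylated anywhere. A site that looks one-tenth empty might be three-tenths empty or worse, and every replicate would mislead me equally.

So I need trimer collected through a tag. I'll request two independent productions of a tagged construct and divide each between antibody and tag resin. Tags catch monomers and dimers too, so that portion needs size exclusion, then a native gel. Neither will prove native folding.

After identical processing, I'll divide each site's glycosylated signal by its combined glycosylated and unglycosylated signal. I'll judge the gap between routes against production scatter one site at a time, since most may agree. The tag values will be my answer, with both routes labeled.

Too little is known about this bias to borrow a correction factor. Meanwhile, I can describe only the captured fraction, adding that total vacancy could be much higher.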